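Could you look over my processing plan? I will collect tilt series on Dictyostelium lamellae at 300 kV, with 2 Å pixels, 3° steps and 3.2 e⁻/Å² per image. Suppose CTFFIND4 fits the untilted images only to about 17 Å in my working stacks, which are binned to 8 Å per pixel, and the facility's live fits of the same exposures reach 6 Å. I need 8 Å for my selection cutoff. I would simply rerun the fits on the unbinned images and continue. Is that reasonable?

A CTF fit extends only as far as the image supplied to it contains usable Thon rings. On lamellae, local thickness limits that range: thinner areas fit further, and extra dose between about 1 and 9 e⁻/Å² improves the confidence score without appreciably extending the untilted fit. That matters when the recorded exposure itself fits poorly.

In your case, the very same exposures fit to 6 Å. Whatever scattering, defocus spread or ice quality does to those areas is already included in that figure, so the specimen cannot be what stops the second fit at 17 Å. Binning to 8 Å per pixel sets a Nyquist limit of twice the pixel size, or 16 Å, and your fits are running up against it.

Go ahead as you propose. Give CTFFIND4 the unbinned, motion-corrected images, enter 2 Å as the pixel size, and use the facility's fitting range. Apply your 8 Å cutoff to those results and carry their defocus values into reconstruction.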